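A label takes up room, and can alter the very behaviour it was added to reveal.

In the parasite Toxoplasma, a fluorescent degradation tag on a kinase can impair gliding before degradation is triggered, probably because of its size. Removing the kinase then changes gliding no further, so it appears unnecessary.

On the bacterial cell-wall precursor lipid II, a dye attached to the peptide stem can prevent visible clustering by a defensin, probably by getting in the way. Moving the dye to the tail reveals clusters. Both false negatives would survive any number of repeats.

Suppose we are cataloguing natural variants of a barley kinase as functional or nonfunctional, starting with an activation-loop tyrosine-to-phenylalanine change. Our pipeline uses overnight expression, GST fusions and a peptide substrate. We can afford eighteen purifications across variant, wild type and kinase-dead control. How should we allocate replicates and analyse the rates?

Six preparations of each would still examine only one labelled version.

| Case | Addition | Risky conclusion |
|---|---|---|
| Parasite | Fluorescent degradation tag | Kinase is unnecessary |
| Lipid | Stem dye | Defensin forms no clusters |
| Barley | GST | Variant is nonfunctional |

The match is imperfect. Comparing tagged and untagged parasites exposes the damage, whereas checking wild-type kinase may expose nothing.

**Key fact:** A conservative loop mutant can be active with MBP and almost inactive with GST while wild type functions with both. Why, and how often, is unknown.

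**Allocation:** Use three proteins, two tags and three independent preparations. Remove the tag from part of each, and assay everything at equal molarity.

**Analysis:** For each format, calculate (variant rate − dead rate)/(wild-type rate − dead rate). Enter "nonfunctional in vitro" only if all values approach zero. If formats differ beyond the scatter between preparations, enter "construct-dependent".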